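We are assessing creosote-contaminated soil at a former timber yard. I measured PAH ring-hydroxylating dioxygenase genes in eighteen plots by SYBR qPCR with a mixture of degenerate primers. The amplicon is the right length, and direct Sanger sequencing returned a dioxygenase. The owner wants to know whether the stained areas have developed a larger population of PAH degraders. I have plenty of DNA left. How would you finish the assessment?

A quick report would present all your fluorescence as dioxygenase genes and could overstate the soil's degradative potential. Broad primers may also copy unrelated DNA, which SYBR detects just as readily. Products of similar size run together, and Sanger sequencing hides rare ones, so your checks could pass even if most sequence types were something else.

First, collect comparable uncontaminated soil from the yard and process it identically. Do not call a plot enriched if it reads close to that background.

Second, deep-sequence the products from high plots, low plots and clean soil. Put adapters on every primer and preserve the original mixing ratios. Your conclusion depends most on these first two steps.

Third, merge the reads, filter for quality and cluster at roughly 97% identity. Search a general nucleotide database so that unrelated genes can be recognised.

Fourth, shortlist clusters with at least 70% identity and coverage against a known PAH dioxygenase gene. These cutoffs are only a starting point. Inspect the annotations, and build a tree with verified references and a related oxygenase of different function as the outgroup.

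Fifth, sort clusters into target, off-target and unresolved groups. For each sample, work out f = target reads / all quality-filtered reads, then repeat with unresolved reads added to the numerator. Multiply apparent copies by both values. The results test sensitivity but are not validated corrections, because cleanup and reamplification change the mixture.

Sixth, see whether stained soil still exceeds clean soil. If it does not, or f is low, design new primers from confirmed yard sequences and measure again.

If the report is due before sequencing, give apparent copies and explain that non-specific amplification may have raised them. Avoid calling them a maximum, since incomplete extraction and missed variants lower counts. Genes indicate only capacity, so seek PAH metabolites too, remembering that failure to detect either does not rule out degradation.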